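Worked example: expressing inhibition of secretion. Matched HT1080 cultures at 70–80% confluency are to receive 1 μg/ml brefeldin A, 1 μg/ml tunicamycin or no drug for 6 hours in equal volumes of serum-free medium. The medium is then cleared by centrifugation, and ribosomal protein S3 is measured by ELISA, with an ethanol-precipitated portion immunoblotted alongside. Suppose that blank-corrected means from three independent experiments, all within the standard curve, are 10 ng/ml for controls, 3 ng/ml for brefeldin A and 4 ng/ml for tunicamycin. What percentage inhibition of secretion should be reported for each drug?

The ELISA measures the S3 that has accumulated in the medium. Because the cultures, volumes and collection times are matched, concentrations can be compared directly, and inhibition is 100 × (1 − treated/control).

Could toxicity explain the decreases? Six hours at these doses is a short, conventional exposure, and substantial killing generally takes longer. Dying cells would also spill this abundant intracellular protein, raising the readings. Broadly reduced export is an expected consequence of disrupting trafficking or glycosylation, and it does not alter the calculation.

Brefeldin A therefore gives 100 × (1 − 3/10) = **70% inhibition**, and tunicamycin gives 100 × (1 − 4/10) = **60% inhibition**, relative to untreated controls over 6 hours.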